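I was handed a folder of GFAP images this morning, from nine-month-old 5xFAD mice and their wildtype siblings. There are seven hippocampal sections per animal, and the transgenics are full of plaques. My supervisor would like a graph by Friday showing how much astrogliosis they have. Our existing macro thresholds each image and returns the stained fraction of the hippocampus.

If I just run the macro, gliotic mice could score below their siblings, because fading between plaques can outweigh the bright clumps. I need a second readout from the same mask, keeping only large objects. I'll try 1400 µm² as the minimum and settle it before comparing genotypes. Then I'll graph both stained area and clump area as percentages of each subregion, per mouse, since they may head opposite ways. Other labs don't consistently see that split, so I'll check overlays and neighboring cutoffs before believing it.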